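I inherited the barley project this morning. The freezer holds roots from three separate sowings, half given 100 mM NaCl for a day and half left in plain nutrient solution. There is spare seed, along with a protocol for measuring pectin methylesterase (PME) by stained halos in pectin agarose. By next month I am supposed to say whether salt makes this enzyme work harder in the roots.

The natural first move is to run treated and control extracts side by side on one plate. But extraction replaces the ions around the enzyme. If salt stimulates PME without increasing its amount, I would get matching halos and wrongly report no effect. I'll keep that plate only as a measure of extractable activity.

What I need most is salt in the gel. I'll extract with 500 mM KCl to keep NaCl out of my controls, then divide every extract between gels supplemented with water or 100 mM NaCl. Each well gets 5 µg protein in the same volume, with boiled controls on both gels. After a night at 37°C and ruthenium red staining, I'll compare halo areas within each extract.

I also need evidence from the roots themselves. I'll spot hot-water extracts of alcohol-insoluble residue, 5 µg sugar each, and detect de-esterified pectin with 2F4.

Bigger halos with salt, similar extractable activity and more 2F4 signal would point to activation. That expectation comes from Arabidopsis, so I'll run a dose series for barley.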